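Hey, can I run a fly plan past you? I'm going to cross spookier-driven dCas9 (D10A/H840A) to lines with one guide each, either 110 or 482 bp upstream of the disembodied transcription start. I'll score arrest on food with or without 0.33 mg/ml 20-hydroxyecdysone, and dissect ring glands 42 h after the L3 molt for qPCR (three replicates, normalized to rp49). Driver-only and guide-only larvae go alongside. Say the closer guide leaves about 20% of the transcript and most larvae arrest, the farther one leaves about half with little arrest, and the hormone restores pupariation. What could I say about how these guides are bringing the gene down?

With D10A and H840A, both nuclease domains are inactive, so the protein sits on the DNA where the guide sends it. I did wonder whether promoter mutations could be behind the drop, as they might be with active Cas9, but losing 80% of the transcript that way would mean damaging most copies in the gland, and a protein that neither cuts nor nicks won't do that. Both sites are upstream of the transcribed region, so there's no reason to invoke message destruction or a block to elongation, and you haven't fused on a repressor domain.

That leaves physical obstruction. At 110 bp upstream, dCas9 is well placed to hinder nearby activators or assembly of the initiation machinery, whereas at 482 bp it would usually interfere less. Your results would fit that, although two guides can't separate position from binding efficiency.

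Provided the driver-only and guide-only larvae develop normally, the phenotype fits too. Disembodied is needed to make ecdysone, so half the transcript is evidently about enough, a fifth is too little, and hormone rescue ties the arrest to steroid shortage.

You could say that the guides reduce disembodied transcription by CRISPR interference, most likely because bound dCas9 obstructs the promoter region without cutting it. The closer guide gives about 80% knockdown and an ecdysone-deficient arrest, while the farther one gives about 50%, which the larvae largely tolerate.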